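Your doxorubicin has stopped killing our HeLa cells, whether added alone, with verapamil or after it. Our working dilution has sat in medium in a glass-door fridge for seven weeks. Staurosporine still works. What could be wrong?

The doxorubicin has most likely degraded. It is unstable in culture medium, sensitive to light and prone to sticking to containers, so little active drug may remain after seven weeks. Staurosporine shows that the cells can still die and your assay can detect it, while the lack of rescue by verapamil argues against P-glycoprotein efflux.

1. Make a fresh dilution from powder or a protected frozen stock. Compare it with the old one on the same plate, covering about 0.01 to 10 µM for the fresh drug, with vehicle and staurosporine controls. Expect an IC50 of roughly 0.1 to 1 µM at 48 to 72 hours. If only the fresh dilution kills, you have your answer.
2. If both fail, suspect the stock. Check the dilution arithmetic, look for precipitate and try a new vial.
3. If new drug also fails, look at the cells. Treat at 30 to 50% confluence, since crowded, slowly dividing cultures respond poorly. Then test for mycoplasma and thaw an early passage.

For future runs, store single-use aliquots at 10 mM in DMSO at -20°C in the dark, and dilute into medium on the day. Repeat the verapamil comparisons too, as any made with the ageing dilution had an unknown doxorubicin dose.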